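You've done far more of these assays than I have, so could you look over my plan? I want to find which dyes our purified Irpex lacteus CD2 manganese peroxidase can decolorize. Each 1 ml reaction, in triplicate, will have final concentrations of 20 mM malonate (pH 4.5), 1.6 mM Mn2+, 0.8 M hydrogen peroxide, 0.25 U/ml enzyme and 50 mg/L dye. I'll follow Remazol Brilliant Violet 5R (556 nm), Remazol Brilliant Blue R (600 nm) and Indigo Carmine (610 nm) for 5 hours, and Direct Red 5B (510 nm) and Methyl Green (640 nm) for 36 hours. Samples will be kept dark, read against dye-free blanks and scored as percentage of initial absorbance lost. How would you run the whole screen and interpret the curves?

Let's go through the tube. Malonate stabilises Mn3+, and the pH and manganese are sensible. But we have 0.8 M peroxide, where this enzyme normally uses roughly 0.1 mM. That excess of several thousandfold will drive it into compound III, destroy the haem and reduce Mn3+ back to Mn2+. We should suspect a units error.

Over hours, that much peroxide can also bleach dyes directly, particularly Indigo Carmine and Methyl Green, and dye-free blanks won't reveal it. As written, we would get flat curves from dead enzyme or fading that we wrongly credit to it.

So we start with about 0.1 mM peroxide, added last, and confirm Mn3+–malonate formation at 270 nm without dye. Our dyes are also roughly 0.1 mM, and the enzyme could use that peroxide within minutes, so we read early and add small, matched doses as needed. For each dye, we run no-enzyme, no-peroxide, no-manganese and dye-only tubes for the full period, since Methyl Green can fade unaided. We score percentage loss beyond the no-enzyme control. At a plateau, we add fresh peroxide or fresh enzyme separately to see which ran out before calling a dye resistant.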